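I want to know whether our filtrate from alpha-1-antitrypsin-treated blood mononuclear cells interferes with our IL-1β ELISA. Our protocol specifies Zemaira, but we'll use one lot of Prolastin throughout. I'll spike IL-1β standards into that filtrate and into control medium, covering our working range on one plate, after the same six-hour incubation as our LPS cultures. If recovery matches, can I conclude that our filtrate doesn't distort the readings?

Plate-to-plate variation is the usual worry, but your comparison sits on a single plate.

The product substitution is more interesting, since differently manufactured versions of a protein can have different activities. Suppression of LPS-induced IL-1β tracks antitrypsin's free Cys232 thiol. Zemaira, made with a reducing step, is rich in it, while Prolastin is poor and yields little or no suppression, the opposite of their order with ATP. Anyone borrowing an effect size would need to measure thiols first.

Your filtrate may therefore be biologically inactive, but that cannot change this answer. You are adding known amounts of cytokine to the very material you will use, with no responding cells present. Go ahead, and if recovery matches, report that this filtrate doesn't measurably interfere over the range tested.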